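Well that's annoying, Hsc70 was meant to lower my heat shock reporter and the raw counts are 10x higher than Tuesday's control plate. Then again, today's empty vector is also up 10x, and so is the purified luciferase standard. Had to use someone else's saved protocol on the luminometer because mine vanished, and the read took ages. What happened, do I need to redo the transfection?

You almost certainly don't need to redo the transfection. The borrowed protocol probably uses a longer integration time, say 10 seconds per well instead of 1, which would explain both the tenfold counts and the slow read. The purified luciferase never went through your transfection, so its matching rise puts the change in the measurement.

Open that protocol or today's export and compare the integration time with Tuesday's file, which may still hold your lost settings. If it is ten times longer and the output is total counts, convert both runs to counts per second and the standards should line up. If the times match, check gain, attenuation and whether repeated reads were summed. Failing that, read the standard at 1 second and with the borrowed protocol. Only if the settings don't explain it would I look at fresher substrate or a switch from black to white plates.

Whether Hsc70 worked is a comparison within today's plate. Divide the Hsc70 wells by today's empty vector under the same treatment, after background subtraction and normalization to your transfection control, if you have one. If both really are up tenfold over the same Tuesday control, Hsc70 has had little effect, though rough numbers could hide a modest drop. Should the ratio come out near one, check expression by western and make sure the reporter was induced enough to show repression.

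Before trusting those ratios, check that the brightest wells weren't saturating the detector. Also, if you added substrate to the whole plate at once, the signal may have decayed during the long read, so look for a downward trend across replicates in read order. If either happened, assay leftover lysate with fresh substrate and your usual timing. You would only need new cells if the read was compromised and there is no lysate left.

Rebuild your protocol under your own name, and keep a copy off the instrument computer.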